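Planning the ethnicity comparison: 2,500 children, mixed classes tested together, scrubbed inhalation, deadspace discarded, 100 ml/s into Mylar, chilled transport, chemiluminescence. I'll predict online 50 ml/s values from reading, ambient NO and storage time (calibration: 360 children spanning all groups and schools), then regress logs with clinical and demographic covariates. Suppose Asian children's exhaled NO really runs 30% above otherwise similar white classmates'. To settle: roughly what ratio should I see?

I should see a ratio of about 1.3, perhaps a little under.

Sampling at 100 ml/s gives lower concentrations than at 50 ml/s, but by a broadly similar proportion in both groups, so this largely cancels in a ratio. Scrubbed inhalation and discarding the deadspace limit contamination, and classmates tested together share ambient air and storage time.

Could the conversion itself create or distort a difference? To create one, its errors would have to track ethnicity, which is unlikely with shared handling and a calibration covering every group and school. Prediction does pull values toward the mean, shrinking a log difference roughly in proportion to the calibration R². However, controlled bag samples track online readings closely, and children's NO varies severalfold, far more than the measurement error. At an illustrative R² of 0.9, a true 1.30 becomes roughly 1.27, which leaves the conclusion intact.

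I expect an adjusted coefficient near 0.25 in natural logs, with precision depending mainly on how many Asian children take part.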